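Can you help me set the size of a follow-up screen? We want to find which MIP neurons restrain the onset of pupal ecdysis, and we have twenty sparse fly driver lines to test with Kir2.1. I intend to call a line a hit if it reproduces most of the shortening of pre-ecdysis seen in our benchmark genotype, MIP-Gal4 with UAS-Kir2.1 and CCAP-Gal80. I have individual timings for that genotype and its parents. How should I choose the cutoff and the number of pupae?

Remeasure your benchmark with Burs-Gal80 or Pburs-Gal80 before fixing either number. The neurons that initiate ecdysis, in abdominal neuromeres 1–4, express bursicon alongside CCAP. Those two lines suppress MIP-Gal4 in them, whereas CCAP-Gal80 does so incompletely. Leftover Kir2.1 should push the switch later, which could shrink your benchmark and make the cutoff too lenient.

The size of that bias is unknown, and the evidence for the leak is qualitative and from larvae. Check each line at pupal ecdysis using MIP-Gal4 and UAS-mCD8-GFP, accepting it when those cells show CCAP but no GFP and the other MIP cells stay labeled. Inspect neuromeres 8–9 too, because their CCAP/MIP cells should escape bursicon-driven protection and will count among the benchmark's silenced neurons.

Time the validated genotype beside your original, its parents and a cross without Gal80. Choose the fraction of its shortening that you need to detect and call that difference d. With standard deviation s, about 16s²/d² pupae per group gives 80% power at a two-sided 5% level. Correcting for twenty comparisons roughly doubles that.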